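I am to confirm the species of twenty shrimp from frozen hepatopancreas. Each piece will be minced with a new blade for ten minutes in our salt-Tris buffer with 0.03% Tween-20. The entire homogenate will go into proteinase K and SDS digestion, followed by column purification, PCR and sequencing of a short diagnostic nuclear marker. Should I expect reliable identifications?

Carryover between animals would be the first worry, but each gets its own blade.

What catches my eye is a harsh treatment applied to material that needs very little. Once a step has delivered its product, further force can start destroying it. This tissue sheds its nuclei as it thaws in buffer, and Tween can then wreck them, probably through direct attack. If I were collecting nuclei, I would drop the detergent.

For that damage to matter, though, my answer would have to depend on nuclei staying whole, or on their contents being discarded when they burst. Neither applies. Everything goes into the digestion, which is meant to dissolve nuclei anyway. Some may well rupture early, but their DNA remains in the tube with the same sequence.

I expect ordinary, reliable identifications. I will keep the buffer and mincing time as written, digest the whole homogenate, and match the marker sequences to the species references.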